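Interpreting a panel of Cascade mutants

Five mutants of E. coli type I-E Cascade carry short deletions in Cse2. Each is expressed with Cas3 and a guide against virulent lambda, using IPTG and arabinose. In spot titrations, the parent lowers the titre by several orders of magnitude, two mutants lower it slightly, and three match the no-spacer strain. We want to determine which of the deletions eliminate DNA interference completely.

Plaques grow through repeated infections, so partial defence may leave their number unchanged. A transformant instead requires one establishment event. Its frequency is competence × plasmid quality × probability of surviving interference.

Therefore induce before making cells competent, then electroporate empty, target and escape-mutant plasmids into three independent batches. Taking log10(empty efficiency/target efficiency) cancels competence, and subtracting the no-spacer value cancels quality. A reproducibly positive remainder, with normal escape-plasmid transformation, shows activity. Call it undetectable only when the confidence interval includes zero and excludes, provisionally, 0.5. The sensitivity advantage has limited support, so check a known weakened mutant.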